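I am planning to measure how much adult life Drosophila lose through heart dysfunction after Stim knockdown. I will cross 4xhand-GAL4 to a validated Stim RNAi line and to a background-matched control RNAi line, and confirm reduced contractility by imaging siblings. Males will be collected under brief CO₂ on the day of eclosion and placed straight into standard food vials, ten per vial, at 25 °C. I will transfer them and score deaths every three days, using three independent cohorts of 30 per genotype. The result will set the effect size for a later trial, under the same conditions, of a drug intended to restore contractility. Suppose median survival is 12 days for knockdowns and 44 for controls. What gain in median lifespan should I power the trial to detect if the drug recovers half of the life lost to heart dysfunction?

Half of the 32-day gap is 16 days, but that is the right target only if the whole gap comes from the heart. The matched RNAi control makes genetic background an unlikely explanation, and both genotypes get the same brief anesthesia. Scoring every three days blurs a median by far less than 32 days. Imaging will establish that contraction is impaired, although it cannot tell you what killed the flies.

Where else does this driver act? The hand enhancer is also active in pericardial nephrocytes and in the wing hearts, the small thoracic pumps that clear cells and fluid from the wings after eclosion. Stim supports calcium handling in muscle, so knockdown could disable those pumps and leave the wings blistered, wet or badly held. Your males go straight onto sticky food and are checked only every three days. A fly trapped by its wings would be scored as an ordinary death, and controls with normal wings would largely escape that hazard. Three cohorts would simply reproduce the bias.

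That could change the target considerably. Suppose, for illustration, that knockdowns protected from trapping lived 34 days. At most about ten days would then be attributable to the heart, and half would be five. Since sample size rises roughly with the inverse square of the effect, a trial designed for 16 days could need around ten times as many flies. Moreover, a drug given to adults would not repair malformed wings, so trapping could kill them before any cardiac benefit appeared.

I cannot tell from these facts how large that contribution is, but I would not power for 16 days. Repeat the survival comparison with wings clipped at collection in both genotypes, alongside intact siblings, and record flies found stuck. Then power for half the gap between the clipped groups, and use clipped flies in the trial. Treat even that figure as optimistic, because nephrocyte dysfunction may account for some of the remaining loss.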